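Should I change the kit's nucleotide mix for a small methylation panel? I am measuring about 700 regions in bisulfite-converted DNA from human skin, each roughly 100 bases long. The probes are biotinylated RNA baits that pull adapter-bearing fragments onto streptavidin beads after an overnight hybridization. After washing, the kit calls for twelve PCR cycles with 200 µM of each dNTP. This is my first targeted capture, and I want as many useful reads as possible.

Leave the mix as supplied. Cutting dNTPs to 5–50 nM can help when Stoffel fragment and Ampligase turn inversion probes into circles, where higher levels may favor products lacking inserts. Even there, reports conflict, so you would need to check with a titration.

Your baits pull down existing library fragments, with no gap filling or circle closure. The dNTPs only feed the subsequent PCR, which nanomolar levels would starve. Follow the kit's hybridization, washes and cycling, then assess on-target fraction, duplicates and coverage as usual.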